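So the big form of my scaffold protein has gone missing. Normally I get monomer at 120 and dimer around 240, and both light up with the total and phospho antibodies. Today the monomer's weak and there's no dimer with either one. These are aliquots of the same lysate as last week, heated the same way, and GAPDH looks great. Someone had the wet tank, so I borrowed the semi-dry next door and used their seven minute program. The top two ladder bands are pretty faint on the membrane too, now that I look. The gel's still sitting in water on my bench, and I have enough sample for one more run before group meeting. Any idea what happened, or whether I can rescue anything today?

Your big protein is most likely still in the gel. Seven minutes on a semi-dry is often too short for 120 to 240 kDa, while GAPDH transfers easily. The faint upper ladder bands point the same way, since the ladder has nothing to do with your lysate or antibodies.

Look at the gel now for leftover prestained bands at the top. If you have a spare sample lane, cut it off and Coomassie stain it, but don't fix or stain anything you want to transfer. Plenty of protein remaining up high confirms the problem.

You can try a rescue today. Soak the gel in SDS running buffer for 15 to 20 minutes to restore some SDS, rinse briefly in transfer buffer, and wet transfer onto fresh, methanol-activated 0.45 µm PVDF. Use Tris-glycine with 10% methanol and 0.025 to 0.05% SDS, at 100 V for 90 to 120 minutes with an ice pack, or 30 V overnight in the cold room. Check with Ponceau before spending antibody. Bands diffuse in water, so the odds are reasonable after a few hours and poorer after a night. Treat the result as qualitative, because some monomer has already left and the ratio will be skewed.

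Save your last sample for the wet tank and last week's exact settings, and ask for a slot now. If the semi-dry is your only option, use its high molecular weight program or extend the run within the manufacturer's limits, ideally with a 3 to 8% Tris-acetate gel. Test it first with ladder and any expendable lysate. If that transfer is patchy or still weak, check that the stack is properly wetted, rolled flat and made with the buffer that program requires.

Keep today's membrane too. Shown beside last week's blot, its faint ladder will explain the missing dimer at group meeting if the repeat isn't ready.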